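When can one good measurement speak for cells you haven't examined? Give cultured cells four plasmids together, and many expressing one will not detectably express them all. The reason is unknown, and adding DNA does not rescue lipid delivery. You have to score each plasmid in each cell.

Similarly, antibodies can clear almost all neutrophils from mouse blood while an oxidation-sensitive implant keeps degrading, possibly because stragglers still supply oxidant. You have to count inside the implant. Both shortcuts overstate how completely a treatment has worked.

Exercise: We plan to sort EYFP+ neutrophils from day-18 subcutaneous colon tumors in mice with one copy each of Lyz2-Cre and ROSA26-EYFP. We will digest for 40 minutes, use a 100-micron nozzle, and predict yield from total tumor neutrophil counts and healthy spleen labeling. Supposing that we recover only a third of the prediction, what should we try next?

Solution: The spleen is a proxy, like the single plasmid or the blood count. If labeling is poorer in the tumor, the missing neutrophils are present but dark, and we might wrongly blame the digestion.

Lyz2-Cre can label about 20% of mammary tumor neutrophils, versus 60–80% in healthy spleen. This can occur in homozygotes, so breeding in a second copy is no dependable fix. The effect is unexplained, reports conflict, and colon tumors need their own test.

Gate tumor neutrophils by CD11b and Ly6G, then read EYFP against a Cre-negative tumor-bearing control. Check that alveolar macrophages from the reporter mice are nearly all positive. If tumor labeling is low, test genomic recombination in sorted bright and dark cells to separate failed recombination from weak fluorescence. Resize the cohort from the measured fraction, or sort by surface markers if any neutrophil will do.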